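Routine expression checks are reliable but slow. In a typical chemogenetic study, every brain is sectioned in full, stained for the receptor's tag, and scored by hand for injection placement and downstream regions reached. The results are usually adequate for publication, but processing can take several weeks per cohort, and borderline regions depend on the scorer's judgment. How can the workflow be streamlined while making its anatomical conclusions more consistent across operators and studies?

Replace hand scoring with atlas registration and fixed scoring rules, and process fewer sections. Cut at 40 to 50 µm, taking every second or third section through the injection and every sixth elsewhere, and bank the rest. Native fluorescence often suffices for placement, leaving staining for faint axons or nonfluorescent tags.

Map downstream regions from an unfused reporter, such as matched mCherry-only controls with similar soma labeling. Even stained, a receptor-fused tag can miss axons whose output a systemic ligand could still alter through their somas.

Image on a slide scanner with fixed settings, register with ABBA and quantify in QuPath. Define a hit beforehand, for example 70% of labeled somas inside the target, and set projection thresholds against negative controls. Review only borderline cases by hand, blind to outcome, remembering that passing fibers aren't terminals.

Validate on ten previously scored brains with two operators, then freeze the protocol. If brain-wide projections are the main result, serial two-photon or light-sheet imaging at a core is better.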